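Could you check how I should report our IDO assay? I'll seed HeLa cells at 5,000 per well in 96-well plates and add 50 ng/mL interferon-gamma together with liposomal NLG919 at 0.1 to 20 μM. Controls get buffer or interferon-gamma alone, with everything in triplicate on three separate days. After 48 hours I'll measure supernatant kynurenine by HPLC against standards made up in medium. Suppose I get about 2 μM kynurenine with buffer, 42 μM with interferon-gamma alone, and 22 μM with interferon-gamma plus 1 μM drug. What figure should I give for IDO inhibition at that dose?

Your buffer wells show that about 2 μM kynurenine is present without induction, so that should come off both of the other readings. Interferon-gamma then accounts for 40 μM without drug and 20 μM with it.

Fewer living cells would also make less kynurenine. Interferon-gamma can slow HeLa growth, but it is present at the same concentration on both sides of your comparison. The liposomal drug would have to roughly halve the productive cell population over the incubation to explain the whole drop. That is unlikely at 1 μM, where NLG919 is expected to inhibit IDO with little toxicity and the load of an ordinary lipid carrier is small. A viability reading on the remaining cells would be more informative near 20 μM.

The other consideration is tryptophan supply, since each kynurenine molecule uses one tryptophan. If the interferon-only wells ran out early, their signal would plateau and you would underestimate inhibition of the enzyme's rate. Standard DMEM contains about 80 μM, so roughly half would remain and the distortion should be modest. MEM, at about 50 μM, would leave less margin, and in that case it would be worth looking at residual tryptophan by HPLC. Neither case changes the measured reduction in accumulated product.

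Report 50% inhibition at 1 μM, calculated as 100 × [1 − (22 − 2)/(42 − 2)], and describe it as inhibition of interferon-gamma-induced kynurenine production over 48 hours. Work it out against each day's own controls and give the mean and spread across the three days. This puts the cellular IC50 of your formulation near 1 μM under these conditions, with the final value coming from the full dose-response fit.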